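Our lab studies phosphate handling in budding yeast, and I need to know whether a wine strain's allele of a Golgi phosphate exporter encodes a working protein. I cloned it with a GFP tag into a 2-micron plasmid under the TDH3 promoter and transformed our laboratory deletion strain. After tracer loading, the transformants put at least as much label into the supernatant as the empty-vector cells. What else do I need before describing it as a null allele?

You need to repeat the test at normal gene dosage. A strong promoter on a multicopy plasmid can make a functional exporter drive phosphate loss as high as that of the deletion. Probably a minor fraction ends up at the plasma membrane, though this route is inferred and has not been measured directly.

Integrate the wine allele as a single copy under the native promoter, and do the same with an identically tagged laboratory allele. Take two independent isolates of each and verify expression by RT-qPCR. Load them alongside wild-type and deletion cells, wash cold, and chase in unlabeled phosphate. Compare supernatant counts / (supernatant counts + pellet counts). A wild-type value means the allele works. A deletion-like value supports loss of function, provided the laboratory allele rescues.

Give your existing plasmid a different job by comparing it with empty vector in wild-type yeast. More phosphate release with unchanged sulfate release would point to an active protein. Check for dim overlap with a plasma membrane marker, however convincing the internal puncta look.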